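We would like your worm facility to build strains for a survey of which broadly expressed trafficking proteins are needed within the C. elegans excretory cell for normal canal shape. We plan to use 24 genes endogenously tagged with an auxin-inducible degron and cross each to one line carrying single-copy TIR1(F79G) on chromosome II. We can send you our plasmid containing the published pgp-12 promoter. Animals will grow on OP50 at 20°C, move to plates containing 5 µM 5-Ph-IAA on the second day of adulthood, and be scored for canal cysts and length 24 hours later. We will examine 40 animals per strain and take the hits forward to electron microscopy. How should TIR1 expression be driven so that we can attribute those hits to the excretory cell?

The natural choice is your pgp-12 promoter. Because the degron tags are present in many tissues, attribution rests on where TIR1 is active, so the question is whether a promoter familiar as an excretory cell marker suits this job.

A driver chosen for canal development could be silent by the time you add ligand. However, pgp-12 remains active in the adult excretory cell, so treatment on the second day of adulthood is no obstacle. A promoter that is bright on a multicopy array could also be weak at single copy, but TIR1 acts catalytically and has 24 hours to work. Incomplete depletion of an abundant or inaccessible target would cost you a hit without misassigning one.

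That same catalytic action means that expression too faint to notice in a marker strain might deplete proteins elsewhere. This matters because the canals lie against the hypodermis and drain through the duct and pore cells, where trafficking defects could cause cysts indirectly. Nothing you describe indicates such leakage, and pgp-12 is highly selective, so I regard it as a small risk that can be checked once for the whole survey.

Degradation without ligand could produce developmental defects that masquerade as adult ones, but F79G greatly reduces this, and 5 µM 5-Ph-IAA is a suitable dose for that variant. Any tagged genes on chromosome II will require recombinants, which affects the crosses but not the choice of promoter.

I would therefore use your pgp-12 promoter to drive single-copy TIR1(F79G) on chromosome II, as planned. I am fairly confident that hits will reflect a requirement within the excretory cell for maintaining adult canal shape.

I would take two precautions. Before making the 24 crosses, cross the driver to a broadly expressed fluorescent degron reporter and confirm that your exact treatment removes signal from the excretory cell while sparing its neighbours. Then score each strain alongside age-matched animals on vehicle plates, so that only ligand-dependent defects go forward to electron microscopy.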